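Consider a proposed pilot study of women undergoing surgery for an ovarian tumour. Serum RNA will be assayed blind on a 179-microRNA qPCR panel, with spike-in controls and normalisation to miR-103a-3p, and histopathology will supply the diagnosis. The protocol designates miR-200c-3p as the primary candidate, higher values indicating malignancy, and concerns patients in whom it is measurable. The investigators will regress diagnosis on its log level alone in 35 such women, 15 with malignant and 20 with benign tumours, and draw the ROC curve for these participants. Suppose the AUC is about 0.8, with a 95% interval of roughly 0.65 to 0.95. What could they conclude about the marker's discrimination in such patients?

An ROC curve depends only on how patients are ranked. Logistic regression on one log-transformed marker, with a positive slope, preserves that ranking, so its AUC equals that of the marker itself. Fitting and evaluating in the same women could inflate accuracy if the investigators selected or combined markers, but here both marker and direction were specified beforehand, leaving nothing to overfit.

They can conclude that miR-200c-3p discriminates better than chance in such patients. A randomly chosen woman with a malignant tumour will have a higher value than one with a benign tumour about 80% of the time. This is a fair estimate, with an interval spanning modest to excellent discrimination.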